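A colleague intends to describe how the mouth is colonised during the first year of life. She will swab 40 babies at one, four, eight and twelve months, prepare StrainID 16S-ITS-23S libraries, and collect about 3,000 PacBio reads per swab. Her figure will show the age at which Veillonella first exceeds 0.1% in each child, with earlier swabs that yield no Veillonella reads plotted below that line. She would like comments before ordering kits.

Drawn as planned, the figure could show Veillonella arriving months after it became common. This workflow can miss a dominant genus completely in one sample and detect it in another, so neither 3,000 reads nor later positives justify the 0.1% line. That behaviour is barely documented and labs disagree about it, which is why she should test her own process.

She should carry a Veillonella-containing mock community through every step twice, match reads to its known sequences before and after filtering, and examine whatever stays unassigned. Passing means that all members are close to their expected shares both times. She should also cross-check key negatives and overall composition by V3–V4 sequencing of bead-beaten DNA, with blanks, since the two methods give different pictures of infant oral swabs.

Will this guarantee correct zeros? No. A mock vouches only for its own strains, and the short-read detection limit is undetermined.

She can keep the line for those strains if the mock passes. If it fails, she should plot "not detected by this workflow" and obtain any numerical bound by qPCR.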